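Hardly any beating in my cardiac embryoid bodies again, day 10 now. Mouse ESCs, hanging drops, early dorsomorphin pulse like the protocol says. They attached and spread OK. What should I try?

I'd first run the differentiation with and without dorsomorphin. Cardiac mesoderm needs BMP, so a pulse that runs too long or washes out poorly can suppress beating. Compare vehicle with 1 and 2 µM from a fresh stock for the first 24 hours only, using about 24 bodies each. Wash twice afterwards, as drug left in hanging drops keeps acting.

If only the vehicle group beats, the pulse is your problem. If none do, work through these:

- Serum lots differ greatly in supporting cardiac differentiation. Test two or three at 15 to 20%, including a proven one if possible.
- The starting cells may have drifted. Thaw an early passage, test for mycoplasma, deplete any feeders and wash out LIF. Cells from 2i can lag by a day or two.
- Aggregate size or plating time may be off. Aim for 500 cells per 20 µl drop, move to suspension on day 2 and plate on gelatin around day 5.

Keep the current plates until day 14, feed them, and look straight from the incubator, because cooling stops beating. Then stain for cardiac troponin T. Plenty of positive cells points to culture conditions, while few means differentiation failed.

If it stays poor, drop the dorsomorphin, add fresh ascorbic acid at 50 µg/ml from day 2, and run a borrowed line known to beat alongside yours.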